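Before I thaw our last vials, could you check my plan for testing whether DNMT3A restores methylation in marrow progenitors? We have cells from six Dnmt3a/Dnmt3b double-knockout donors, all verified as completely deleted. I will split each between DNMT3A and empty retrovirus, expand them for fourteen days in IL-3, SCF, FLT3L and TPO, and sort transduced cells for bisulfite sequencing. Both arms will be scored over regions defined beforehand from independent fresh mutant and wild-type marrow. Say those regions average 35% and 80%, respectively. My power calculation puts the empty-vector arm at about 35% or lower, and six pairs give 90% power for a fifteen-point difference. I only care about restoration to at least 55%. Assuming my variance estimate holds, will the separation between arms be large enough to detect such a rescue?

Your calculation depends on the empty-vector cells staying near 35%, although that figure comes from fresh marrow and you will measure them after two weeks in cytokines. Could they gain methylation on their own? Cultured cells often do, and in a Dnmt3a single knockout, DNMT3B could raise the control and narrow your gap. Your cells lack both de novo enzymes, however. DNMT1 mainly copies existing marks, and does so imperfectly, so repeated division should hold the level steady or lower it.

The average could also rise if better methylated cells took over the culture. The obvious candidates would be cells that escaped deletion, but you have verified complete deletion in all six donors. Expansion will still favour some lineages over others, yet the favoured cells would need to be far more methylated across the whole region set to close the gap. Regions chosen for a large difference can also look slightly less extreme in new samples, though I would expect that to cost a few points at most.

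In the other arm, DNMT3A may slow growth or encourage differentiation, leaving weaker expressers overrepresented by day fourteen. Sorting removes dilution by untransduced cells, but it cannot undo that selection. This bears on whether your cultures reach 55%, which is what the experiment is there to discover. It does not make a culture that reaches 55% harder to distinguish from its control.

That leaves the arithmetic. A rescue to 55% against a control at or below 35% is a difference of at least twenty points, and you have 90% power for fifteen. If your estimate of the variance of the paired differences holds, twenty points gives roughly 99% power. The control could even sit five points higher than expected and leave you with the power you planned.

So yes, I am confident that a rescue of that size would be detectable, though I cannot promise that DNMT3A will produce one. Thaw the vials and run the experiment as designed.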